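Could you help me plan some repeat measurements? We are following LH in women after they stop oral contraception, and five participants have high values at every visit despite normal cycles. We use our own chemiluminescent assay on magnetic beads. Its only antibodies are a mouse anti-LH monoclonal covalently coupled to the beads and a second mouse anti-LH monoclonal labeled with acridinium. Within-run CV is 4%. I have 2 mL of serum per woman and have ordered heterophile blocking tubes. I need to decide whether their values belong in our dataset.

A straightforward paired blocking experiment will suit this. The thing I checked in your description was whether anything in the assay is designed to bind mouse immunoglobulin. Beckman's Access/DxI LH particles carry goat anti-mouse complexes, which is the suspected reason that mouse-based blockers send some results sharply upward there. With that design, I would have started on another platform. Your only antibodies are directed against LH, so that route to false signal is absent.

Here is what I would do.

First, thaw and mix the five sera, together with a few from participants whose results look ordinary. Include a known interference-positive serum if you have one, to show that the blocker works.

Second, put the recommended volume of each into a blocking tube and an equal volume into a plain tube. Incubate them side by side according to the product instructions.

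Third, measure each pair in the same run with your usual quality controls. Use this fresh untreated reading as the baseline, since the historical one includes variation from storage and calibration.

Fourth, divide the blocked reading by the baseline. Your threshold for a change beyond imprecision is about 2.8 × 4%, or 11%, so ratios from roughly 0.89 to 1.11 count as unchanged. The ordinary sera should generally land there.

Finally, read the five results in the normal way. A marked drop is evidence that heterophile antibodies were inflating that woman's LH. Flag her measurements from all visits, as these antibodies can persist, and leave them out of the main analysis until they have been reliably remeasured. Repeat any borderline pair.

If a woman's value holds steady, this experiment gives you no reason to exclude her. Should it still conflict with her other findings, check a dilution series or use an independent assay, since a single blocker cannot neutralize every interferent.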